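A protein's jobs depend on shared parts, so a mutation aimed at one often hits another. Stripping the aromatic amino acids from flexible stretches of TDP43 stops it forming droplets and impairs its RNA splicing. Yet a narrower change prevents droplets and largely spares splicing, because it retains two residues that splicing separately needs.

Parkin, similarly, lowers other proteins both by marking them for disposal and by quieting their genes. Mutating its catalytic site can weaken both activities, making disposal seem responsible for the whole effect. In each case, two losses are booked as one.

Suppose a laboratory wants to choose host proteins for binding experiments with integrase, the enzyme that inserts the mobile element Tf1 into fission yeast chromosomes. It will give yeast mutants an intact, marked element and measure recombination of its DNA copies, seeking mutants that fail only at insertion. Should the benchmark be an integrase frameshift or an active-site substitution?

The frameshift resembles the stripped TDP43. It eliminates insertion, but also the protein and its separate contribution to recombination. Mutants with earlier faults would look sound beside it, sending the laboratory after the wrong partners.

Choose the substitution. Although catalytic mutation misleads with parkin, inactive Tf1 integrase still promotes recombination, giving about 67% of normal against the frameshift's 45%. A mutant at 45% is thus a third short of an insertion-only defect. Make several substitutions, confirm that insertion stops while protein levels hold, and shortlist only mutants scoring near or above their average.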